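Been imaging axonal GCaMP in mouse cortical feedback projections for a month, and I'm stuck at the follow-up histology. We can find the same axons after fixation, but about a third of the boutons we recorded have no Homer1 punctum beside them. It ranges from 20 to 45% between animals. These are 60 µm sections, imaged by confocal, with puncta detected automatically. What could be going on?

I'd first suspect missed Homer1 puncta, because antibodies often penetrate 60 µm sections unevenly, and differences in fixation could explain the spread between animals.

Plot the negative fraction and surrounding punctum density against depth in your existing stacks. If negatives rise as puncta fade, it's penetration. Analyse only the evenly stained zone for now. Next time, standardise postfixation at two to four hours and incubate in primary for 48 to 72 hours with 0.3% Triton. Sections of 30 to 40 µm also help, though they make axons harder to relocate.

If depth makes no difference, check detection. Score about 100 boutons blind and in 3D. Visible puncta that the software missed call for local thresholds and distances measured from the bouton's surface. Rotate the Homer1 channel by 90 degrees to estimate chance matches before loosening anything.

Negatives surrounded by crisp puncta may be real. Some synapses have little Homer1, and some swellings have no synapse. A calcium transient doesn't prove there is one, because spikes also raise calcium elsewhere along the axon. Staining for Bassoon and PSD-95 helps separate these, with serial EM on a few as the fallback.

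Meanwhile, run your functional analysis with and without the negative boutons to see whether your conclusions depend on them.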